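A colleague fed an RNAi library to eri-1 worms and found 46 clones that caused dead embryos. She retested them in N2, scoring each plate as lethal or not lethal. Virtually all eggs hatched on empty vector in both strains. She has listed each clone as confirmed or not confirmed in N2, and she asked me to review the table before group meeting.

Keep the table as it stands. Moving hits out of an RNAi-enhanced strain needs extra care when the readout can both rise and fall, because a change in knockdown depth or in the tissues reached may reverse a few effects, sometimes strongly. Here the score is lethality, and virtually all control eggs hatch, so there is no opposite direction to find. A clone that fails to transfer simply loses its phenotype. Her two categories suffice, provided she remembers that an unconfirmed clone may just have produced too little knockdown in N2.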